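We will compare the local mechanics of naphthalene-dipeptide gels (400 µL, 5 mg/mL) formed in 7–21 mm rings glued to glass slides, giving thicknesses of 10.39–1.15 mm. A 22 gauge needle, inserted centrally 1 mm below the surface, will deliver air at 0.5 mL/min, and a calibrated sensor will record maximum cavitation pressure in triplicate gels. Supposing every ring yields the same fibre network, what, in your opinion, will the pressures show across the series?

The critical detail is the clearance beneath the needle. With the tip 1 mm below the surface, there is about 9.4 mm of gel under it in the narrowest ring, but only 0.15 mm in the widest. A 22 gauge needle has a bore of roughly 0.4 mm, so that last gap is smaller than the bore radius.

Cavitation pressure reflects the gel's own properties when the bubble can deform its surroundings without encountering a boundary. The pressure peaks when the cavity is comparable in size to the needle opening, and the strained region extends several radii beyond it. Glass many radii away has little influence. At 0.15 mm, however, it lies well inside that region and restricts deformation before the peak is reached. The bubble must then flatten or spread sideways, which should require more pressure.

I would therefore expect the pressures to vary even with identical fibre networks. They should be similar in the thicker gels, then rise as clearance falls to roughly a millimetre or less, with the largest effect in the 21 mm ring. The exact onset and size of the rise need measuring. The thinnest gels may also give scattered results, because a 0.1 mm positioning error changes the gap by two-thirds, and air escaping along the glass could give occasional low readings.

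The constant insertion depth keeps the influence of the free surface similar, but does nothing to equalise the distance to the bottom. Calibration and triplicates will not remove this systematic effect, and higher pressures in wide rings could easily be misread as a stiffer network.

To compare ring diameters, adjust the volume so that every gel has the same thickness, with several millimetres beneath the tip. Also vary tip height in one thick gel preparation to establish the minimum clearance, and exclude measurements below it from comparisons of material properties.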